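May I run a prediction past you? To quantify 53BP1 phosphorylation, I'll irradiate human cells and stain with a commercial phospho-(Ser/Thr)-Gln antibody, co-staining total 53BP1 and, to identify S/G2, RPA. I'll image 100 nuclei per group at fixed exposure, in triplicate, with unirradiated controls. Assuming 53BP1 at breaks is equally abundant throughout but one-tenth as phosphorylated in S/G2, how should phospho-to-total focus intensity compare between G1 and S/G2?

If the phospho signal came only from 53BP1, equal abundance and one-tenth the phosphorylation would give a phospho-to-total ratio ten times higher in G1 than in S/G2. That calculation depends on what the antibody sees within a focus.

A phospho-(Ser/Thr)-Gln antibody recognises the motif shared by ATM, ATR and DNA-PK substrates. Irradiation concentrates many such proteins at the same breaks, including MDC1, NBS1, ATM itself and abundant γH2AX, with their contributions depending on the antibody's sequence preferences. In S/G2, resection and ATR activation add phosphorylated RPA and other repair factors. Co-staining locates 53BP1, but cannot assign the phospho signal to it at optical resolution. Unirradiated controls do not help, because the competing signals are also induced by damage.

The interference need not be overwhelming to spoil the measurement. As a rough illustration, if 53BP1 supplies half the G1 signal and the remainder stays constant, the S/G2 ratio will be 0.55 of the G1 value, a difference of only 1.8-fold. If it supplies a fifth, the difference is about 1.2-fold. Even a fivefold difference would require 53BP1 to supply nearly 90% of the G1 signal. Although it has many SQ/TQ sites, such dominance is unlikely among so many substrates.

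The measured ratios should therefore be much closer than tenfold, probably similar or only modestly lower in S/G2, and additional ATR signalling could even make S/G2 higher. Such a result could wrongly suggest that 53BP1 phosphorylation hardly changes. Imaging requires a site-specific phospho-53BP1 antibody whose focal signal is shown to disappear in irradiated knockout cells and, ideally, with a phosphosite mutant. Alternatively, 53BP1 can be immunoprecipitated from sorted or synchronised G1 and S/G2 cells and its band blotted with the motif antibody and for total 53BP1, although this measures the whole extracted pool rather than only the protein at breaks.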